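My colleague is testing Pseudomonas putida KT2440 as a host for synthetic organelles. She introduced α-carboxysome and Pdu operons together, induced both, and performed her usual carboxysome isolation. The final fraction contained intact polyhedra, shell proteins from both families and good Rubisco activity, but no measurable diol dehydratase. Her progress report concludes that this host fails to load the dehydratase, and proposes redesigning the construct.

The redesign is premature. A carboxysome isolation can leave loaded Pdu compartments behind despite their similar dimensions. Finding Pdu shell protein does not show that they were recovered, because shells can mix while cargoes stay largely separate. She should regrow the strain, halve the culture before breaking the cells, and apply the unmodified carboxysome protocol to one half and the unmodified Pdu protocol to the other. Both products need both enzyme assays. This behaviour is established in only one host, so she should also process single-operon P. putida strains both ways and test her discarded fractions.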